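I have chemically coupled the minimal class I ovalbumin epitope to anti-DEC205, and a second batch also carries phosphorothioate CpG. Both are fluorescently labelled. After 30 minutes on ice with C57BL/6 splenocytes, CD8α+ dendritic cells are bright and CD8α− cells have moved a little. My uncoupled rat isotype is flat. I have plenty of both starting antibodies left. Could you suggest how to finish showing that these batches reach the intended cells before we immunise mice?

Your most useful next reagent is the isotype carrying the same cargo. This epitope can itself bind dendritic cells, even on ice, and CpG adds another route. Your flat control tests neither, so the CD8α− shift could be cargo binding, although it resembles Fc binding or aggregation.

1. Make an isotype conjugate with similar loading for each batch. Compare these, your batches and cargo-free anti-DEC205 on both subsets.

2. Titrate everything over about 0.3–120 nM and work below saturation. Try 30 nM, since coupling can push saturation from around 10 to 90 nM.

3. Run the decisive test, which is competition. Fifteen minutes before staining, give separate tubes 100 µg/ml unlabelled anti-DEC205, 15 µM free unbiotinylated peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. Include combinations, because one route can hide another.

4. From each subset's median fluorescence, calculate the fraction blocked as (unblocked − blocked)/(unblocked − background). The fractions need not total one. If the epitope binds, free peptide should remove most isotype-peptide staining but only part of the targeted staining, and unlabelled antibody will leave residual signal.

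5. In that case, rebuild with a longer peptide or, better, full-length ovalbumin genetically fused to the antibody. Check that receptor blockade now removes staining and the isotype conjugate sits near background. Repeat after attaching CpG, which can bring off-target binding back.

6. Compare uptake and T-cell priming in mice against the matched isotype conjugate. Staining cannot settle this, and an isotype carrying minimal peptide and CpG may even prime better than the targeted version.

The evidence for these binding routes is mostly qualitative, with few repeats in one mouse system, so measure your own shifts. Surface MHC class I is a plausible partner for the peptide, but that is untested.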